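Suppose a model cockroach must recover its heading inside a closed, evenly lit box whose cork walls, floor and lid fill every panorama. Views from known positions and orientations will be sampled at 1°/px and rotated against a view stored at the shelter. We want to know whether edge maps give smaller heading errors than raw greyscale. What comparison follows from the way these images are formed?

Begin by identifying what supplies each pixel. Write the image as I = MS + (1 − M)T, where S is sky intensity, T is surface intensity, and M is 1 for sky and 0 elsewhere. Zeroing the sky gives I′ = (1 − M)T. Under the bright sky of simulated tussock scenes, I′ can far outperform I, so both need reporting.

Here cork fills the view, so M = 0 everywhere and I′ = I. The two baselines coincide. Compare edges directly with raw greyscale on the same views, and prefer whichever gives smaller heading errors.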